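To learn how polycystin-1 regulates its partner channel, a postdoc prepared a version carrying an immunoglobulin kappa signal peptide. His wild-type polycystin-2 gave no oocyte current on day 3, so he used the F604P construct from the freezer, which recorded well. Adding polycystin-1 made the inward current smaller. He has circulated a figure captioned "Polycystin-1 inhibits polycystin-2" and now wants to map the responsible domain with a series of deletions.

The caption holds only for F604P, and the normal channel may do the reverse. This form of polycystin-1 roughly doubles wild-type current and surface expression and lessens outward rectification. With F604P, it lowers inward current, strengthens rectification and leaves surface expression unchanged.

He can test wild type directly by waiting longer. About 90 ng of its mRNA can give current at seven days despite giving none at three to five.

Before making deletions, he should inject that dose with and without polycystin-1, and add groups receiving water, dominant-negative D643K alone, and wild type plus D643K at 1:1. On day 7, he should record in buffered 100 mM NaCl lacking added calcium, using 400 ms pulses from a −50 mV hold to voltages between −100 and +100 mV. Genuine current should exceed the water controls and fall with D643K, which should be silent alone. Staining an extracellular tag on intact cells will show whether surface expression changes too.

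Only one laboratory's work underlies this timing, so a pilot covering 30–120 ng at days 5 and 7 is sensible.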